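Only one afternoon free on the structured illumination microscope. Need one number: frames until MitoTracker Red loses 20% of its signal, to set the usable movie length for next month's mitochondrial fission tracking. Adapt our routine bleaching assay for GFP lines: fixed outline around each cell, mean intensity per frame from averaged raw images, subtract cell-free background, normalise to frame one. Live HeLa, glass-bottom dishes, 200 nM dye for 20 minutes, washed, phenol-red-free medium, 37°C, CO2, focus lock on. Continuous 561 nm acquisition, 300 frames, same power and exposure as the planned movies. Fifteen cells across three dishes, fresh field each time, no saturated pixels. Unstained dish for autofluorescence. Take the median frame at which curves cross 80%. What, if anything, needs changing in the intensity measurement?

So we need the curve to fall when the mitochondria lose signal. The illumination matches the planned movies, focus is locked, nothing saturates, and fresh fields limit prior exposure. Averaging a full set of raw images cancels the stripes and avoids reconstruction scaling. Background and autofluorescence are covered too.

What about the outline, though? That comes from the GFP assay, where signal is lost mainly because fluorophores go dark, so the whole-cell mean follows it. MitoTracker Red can also move. It accumulates through membrane potential, and although its chloromethyl group can attach to thiols, we can't assume it is all anchored after 20 minutes. Continuous excitation can damage and depolarise the mitochondria, letting unbound dye escape into the cytosol. Washing beforehand won't prevent that.

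And that dye would still be inside our outline. Suppose the mitochondria lose a fifth of their dye to the cytosol and it stays similarly bright. The cell mean barely changes, yet the structures we want to track have already reached the limit, against a brighter background. We don't know how much will escape here, but the expected error is an overlong movie, and all fifteen cells could share it.

Could we just draw tighter fixed outlines? No, mitochondria would move out of them and mimic fading. The mask has to follow them, and a fixed intensity threshold would flatter the result by dropping the dim ones. Fortunately, this is all analysis, so it costs no microscope time.

I'd keep the acquisition and replace the whole-cell mean. Segment the mitochondria in each frame with an adaptive threshold, measure their mean on the averaged raw images, and subtract nearby cytoplasm. Normalise that to frame one and take the median 80% crossing. If those same movies show swelling or fragmentation developing earlier, end the fission movies before that point.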